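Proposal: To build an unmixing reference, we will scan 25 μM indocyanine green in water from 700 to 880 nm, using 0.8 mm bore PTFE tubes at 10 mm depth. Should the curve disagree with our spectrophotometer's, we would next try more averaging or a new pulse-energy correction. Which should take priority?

Review: Both options overlook the extensive solid boundary around your small sample. Dissolved molecules can settle on such boundaries and keep signalling. In nuclear import assays, protein stuck to cell remnants similarly distorts the readout through a perfectly good microscope.

Your sticky surface is PTFE. The dye adsorbs and probably aggregates on it, so expect a peak roughly 20 nm too red and a relatively stronger short-wavelength band. Neither averaging nor energy correction can undo that.

Instead, scan copper and nickel sulfate in matching tubes beside the dye. If copper-calibrated nickel reproduces its cuvette spectrum and only the dye images as a ring, try different tubing. That remedy is unproven, so accept it only if the cross-section fills and the curve matches the same solution in a cuvette.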